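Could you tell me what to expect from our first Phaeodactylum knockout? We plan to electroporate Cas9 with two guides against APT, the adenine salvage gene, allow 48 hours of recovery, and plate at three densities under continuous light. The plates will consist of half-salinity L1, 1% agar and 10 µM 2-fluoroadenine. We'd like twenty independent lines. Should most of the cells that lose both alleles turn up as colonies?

I wouldn't count on it. Your forecast takes a genotype that ought to be resistant and assumes that it will grow out. Whenever a recipe is justified that way, its efficiency is still unmeasured, because knowing why a mutant survives tells you little about its chances just after editing.

Your plates contain the drug and no adenine, which seems reasonable for cells that cannot salvage adenine and can build purines from scratch. In practice, expect substantially fewer knockouts than the same electroporation could give you. You could fall short of twenty and blame good guides. This is an empirical finding with no established mechanism, and the evidence is too thin for me to promise a particular gain.

Add adenine at 5 mg/L, as free base, alongside the 10 µM 2-fluoroadenine. Don't be put off if wild-type cells look sick on that dose, since it still improves knockout recovery and the drug still selects. Include a guide-free control, which should give no colonies. Wait at least two weeks, then restreak and genotype both alleles.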